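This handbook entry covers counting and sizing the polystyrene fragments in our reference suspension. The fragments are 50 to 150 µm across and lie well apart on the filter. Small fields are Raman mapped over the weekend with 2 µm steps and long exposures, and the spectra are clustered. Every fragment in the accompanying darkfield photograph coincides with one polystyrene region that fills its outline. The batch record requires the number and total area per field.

Fast maps can read low when weak spectra leave edges or whole particles unassigned. Here, every outline is filled, so use the map as usual.

1. Count the connected polystyrene regions, because each corresponds to one fragment.
2. Multiply the number of polystyrene pixels by 4 µm² to obtain total area. Apply no correction, because the edges are already included.
3. File the overlay with the record, and check it again whenever settings change, because mapping performance differs between laboratories and depends on exposure and step size.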